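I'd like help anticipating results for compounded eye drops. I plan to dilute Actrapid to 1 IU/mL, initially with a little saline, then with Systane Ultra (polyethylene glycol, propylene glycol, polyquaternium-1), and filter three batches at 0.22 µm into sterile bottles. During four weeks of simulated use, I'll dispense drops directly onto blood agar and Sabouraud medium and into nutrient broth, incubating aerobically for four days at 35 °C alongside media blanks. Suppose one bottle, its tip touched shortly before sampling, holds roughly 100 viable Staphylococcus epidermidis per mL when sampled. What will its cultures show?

Let's start with what lands on each medium. A drop is roughly 30 to 50 µL, so at 100 viable cells per mL we deliver about three to five cells. If they are well dispersed, only about 1 to 5% of drops will contain none.

Next we ask whether those cells can grow, since preservative travels with them and we have no neutralising step. Actrapid's metacresol has been diluted a hundredfold, to about 0.003%, far below an inhibitory level. Polyquaternium-1 deserves more thought because it remains near its working strength of roughly 10 µg/mL. To hide the contamination, though, it must either stay active in the media or kill nearly every cell in the minutes after dispensing.

One drop in 5 to 10 mL of broth is diluted at least a hundredfold, to roughly 0.1 µg/mL or less, where inhibition is unlikely. On blood agar we get less immediate dilution, but this cationic polymer meets a large excess of proteins, red cell surfaces and anionic groups that bind it. We may lose some already injured cells, but probably not all of them. Continued killing inside the bottle could clear a later sample, but our count applies at the moment of sampling.

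So we should expect a positive result: a few small, white, non-haemolytic colonies per drop on blood agar within one or two days, turbid broth within the four days, and clear blanks. Sabouraud may show little or nothing, particularly if it contains chloramphenicol, and an occasional blood plate may miss so small an inoculum.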